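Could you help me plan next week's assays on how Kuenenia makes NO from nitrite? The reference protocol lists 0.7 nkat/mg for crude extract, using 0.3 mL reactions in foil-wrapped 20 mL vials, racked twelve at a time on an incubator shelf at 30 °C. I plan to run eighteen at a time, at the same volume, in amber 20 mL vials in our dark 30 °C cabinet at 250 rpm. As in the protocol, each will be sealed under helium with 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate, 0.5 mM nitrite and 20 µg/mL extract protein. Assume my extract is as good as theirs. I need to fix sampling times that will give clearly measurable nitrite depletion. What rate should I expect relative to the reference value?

Since the chemistry and extract match, our first guess would be the reference rate, but we should check what has changed. Amber glass admits some light that foil blocks, and phenazine ethosulfate is photosensitive, but the dark cabinet settles that during incubation. Eighteen small vials should also warm much like twelve.

That leaves shaking, because the reference vials apparently stood still. Could it help? It might strip inhibitory NO into the headspace. However, 0.3 mL over roughly 4 cm² is only 0.3/4 = 0.075 cm deep, so gas already escapes within minutes, and any gain would require quite strong NO inhibition.

Could it hurt? We have just 20 µg/mL × 0.3 mL = 6 µg of protein, with no carrier listed. At a typical surface coverage of 0.2 µg/cm², the gas interface alone could hold 4 × 0.2 = 0.8 µg. Swirling continually renews that surface and wets more glass, so we risk progressively unfolding much of the enzyme. An equally good extract would not protect us.

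How long would that exposure last? The reference predicts 0.7 nmol/s/mg × 0.006 mg × 3,600 s, or about 15 nmol per hour. We start with 0.5 mM × 0.3 mL = 150 nmol of nitrite, so depletion is 15/150, or 10% per hour. We need hours, which gives surface damage time to matter. At 250 rpm, a lower, declining rate seems more likely than a higher one, though we cannot assign a factor.

Let's turn the shaker off and plan on about 0.7 nkat/mg, with moderate confidence. We can sacrifice triplicate vials at 0, 1, 2, 3 and 4 hours and fit the linear portion, expecting clear depletion by two hours. The remaining three vials should be extract-free blanks, read at four hours to check for chemical nitrite loss.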